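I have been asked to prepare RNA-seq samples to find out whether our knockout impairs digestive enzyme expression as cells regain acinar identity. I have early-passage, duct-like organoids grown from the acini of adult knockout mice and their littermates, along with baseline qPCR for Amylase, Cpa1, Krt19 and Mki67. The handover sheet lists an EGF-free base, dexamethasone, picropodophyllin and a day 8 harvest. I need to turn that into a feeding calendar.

Above all, I must confine both drugs to days 0–4. They get redifferentiation started and then hold back maturation, so eight days of exposure could flatten enzyme induction in the controls and mask a knockout defect.

My calendar will show 10 µM dexamethasone plus 0.2 µM picropodophyllin for days 0 and 2, then full exchanges into plain base for days 4 and 6. Before ordering libraries, I will check that littermate Amylase and Cpa1 climb between days 4 and 8. Lower Krt19 and Mki67 would appear with or without withdrawal.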